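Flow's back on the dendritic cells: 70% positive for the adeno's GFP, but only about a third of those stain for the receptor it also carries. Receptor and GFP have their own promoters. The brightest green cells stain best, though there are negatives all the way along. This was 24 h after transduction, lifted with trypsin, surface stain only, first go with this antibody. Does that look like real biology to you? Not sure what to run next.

I'd suspect the staining first, most likely trypsin clipping the epitope, followed by an unoptimised antibody or an early harvest.

1. Compare trypsin with cold PBS/EDTA lifting at 24 and 48 hours, using Fc block, a viability dye and untransduced cells.
2. Titrate the antibody on known positive cells, such as HeLa transfected with the receptor plasmid. Include GFP-positive cells without antibody, since spillover could make the brightest look stained.
3. Stain a permeabilised aliquot too, if the antibody tolerates fixation.
4. Check the map. Tandem CMV promoters, even human plus simian, can recombine during virus growth. If they flank the receptor, some virus may carry only GFP, so compare digests of viral DNA and parental plasmid.

Recovery with EDTA implicates trypsin, while improvement at 48 hours suggests timing. Mainly intracellular staining after EDTA points to retention or internalisation. If both stains stay weak with a working antibody, check receptor mRNA, as its promoter may be weaker in dendritic cells. If deletion is substantial, rebuild with unrelated promoters, such as CMV and EF1α.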